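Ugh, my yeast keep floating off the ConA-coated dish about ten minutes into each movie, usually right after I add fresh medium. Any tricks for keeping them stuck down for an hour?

Most likely the rush of medium is shearing them off, so add it more gently and never let the dish drain. Start with about 1 ml over the cells and run prewarmed medium down the far wall over 30 seconds or so. If it's only there to feed them, skip the addition, since 2 ml will easily support sparse cells for an hour. For a drug, add an equal volume at twice the final concentration.

The next suspect is the medium itself. YPD contains material that competes for ConA, and glucose and mannose compete too, so use synthetic medium for imaging. Wash log-phase cells once, let them settle for 10 to 15 minutes, then rinse off the loose ones. Attaching them briefly in sugar-free medium can help, but avoid that if you're studying anything sensitive to starvation.

The coating may also be weak, as ConA loses activity with storage and repeated thawing. Make it at 1 to 2 mg/ml in water with about 1 mM each of CaCl2 and MnCl2, which it needs for binding, and freeze single-use aliquots. Avoid phosphate in the stock because it precipitates the metals. Plasma clean the glass, or treat it with 1 M NaOH for 15 minutes and rinse thoroughly. Then coat for 20 to 30 minutes, rinse with water and use it that day.

To tell these apart, set up three dishes, leaving one alone, giving one a slow addition of the medium the cells are already in, and giving one fresh medium just as slowly. Loss from the untouched dish points to the coating, and loss only with fresh medium points to competition. If all three hold, it was the pipetting.

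If they still wander, cover them with a thin pad of 1.5 to 2% agarose in medium, which also holds new daughters, though additions will take minutes to diffuse through. For fast, precisely timed switches, use a microfluidic trap such as a CellASIC plate.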